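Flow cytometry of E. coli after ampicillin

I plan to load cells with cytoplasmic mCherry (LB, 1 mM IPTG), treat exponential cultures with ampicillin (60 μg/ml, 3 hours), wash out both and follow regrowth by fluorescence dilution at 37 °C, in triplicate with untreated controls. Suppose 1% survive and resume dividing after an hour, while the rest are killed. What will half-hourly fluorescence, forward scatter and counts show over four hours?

Let's imagine we finish with a convincing dim population and a wrong estimate of regrowth, although the untreated cultures diluted their mCherry perfectly. Those controls contain almost no dead cells, so the step they can't check is how we classify the remains of the killed 99%.

Could we have mistaken leakage for division? Ampicillin kills growing E. coli mainly by lysis, which releases soluble mCherry abruptly, and mostly before our wash. That leaves dark ghosts and debris with altered, usually lower, scatter. To mimic survivors, damaged cells would have to keep their scatter, lose about half their fluorescence every generation and multiply as they did so. That is very unlikely, and a counting-bead measurement would expose it. Lysis does mean that we should expect far fewer intact cells than we started with.

Could we instead have lost the survivors among that debris? With a doubling time of roughly 20 to 30 minutes, three hours of growth gives six to nine divisions, diluting mCherry about 60- to 500-fold. The late descendants may therefore reach background, and a red-fluorescence trigger would miss them. We should trigger on scatter and use unlabelled cells to locate the floor.

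So we expect the method to show regrowth clearly. At washout, intact, bright cells will number around 1% of the pretreatment count, plus any killed cells that haven't lysed, alongside dark debris. Little changes for the first hour, except that forward scatter rises as survivors enlarge. From about 1.5 hours, we see a population with growing-cell scatter whose fluorescence roughly halves, and whose count roughly doubles, at each half-hourly sample or slightly faster. Any unlysed dead cells stay bright and don't multiply. By four hours, dim descendants dominate, at roughly 60 to 500 times the survivor count. Untreated controls begin diluting at once and slow as they become dense.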